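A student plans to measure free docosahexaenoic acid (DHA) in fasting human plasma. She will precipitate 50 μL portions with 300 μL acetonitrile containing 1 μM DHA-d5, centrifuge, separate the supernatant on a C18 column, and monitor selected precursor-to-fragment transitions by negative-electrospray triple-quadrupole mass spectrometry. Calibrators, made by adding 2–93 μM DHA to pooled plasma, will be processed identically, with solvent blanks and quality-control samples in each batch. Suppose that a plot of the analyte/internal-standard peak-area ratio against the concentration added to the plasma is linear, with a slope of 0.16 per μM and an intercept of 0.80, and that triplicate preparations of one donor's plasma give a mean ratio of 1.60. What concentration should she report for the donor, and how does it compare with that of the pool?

The calibrators are made in plasma that already contains DHA, so the intercept represents the pool's own DHA. Provided the solvent blanks are clean, the line is ratio = 0.16 × (added DHA + endogenous DHA), and the pool contains 0.80/0.16 = 5.0 μM.

The donor's plasma has had nothing added, so its whole ratio comes from its own DHA, giving 1.60/0.16 = 10 μM. Subtracting the intercept first would give 5.0 μM, which is only the amount by which the donor exceeds the pool.

Could something in plasma register in the DHA-d5 channel, inflating the denominator and lowering the result? It would have to elute with the standard, match both its precursor and fragment masses (about m/z 332 and 288), and be abundant enough to compete with it. Natural DHA is five mass units lighter, so its isotope contribution is negligible. The carbon-13 isotope peak of the 22:4 fatty acid could match those masses, but that acid is minor and is normally retained well beyond DHA on C18. The slope also provides a check. Adding 300 μL of 1 μM standard to 50 μL of plasma is equivalent to 6 μM in the sample, so equal responses would give a slope of about 1/6, or 0.167 per μM. The observed 0.16 is close to that, leaving little room for extra signal. Moreover, any small contribution shared by the pool and donor is already built into the calibration, so there is no reason to adjust the result.

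The donor's ratio lies a little above that of the lowest calibrator (1.12), so it falls within the calibrated range. **She should report 10 μM free DHA for the donor, twice the pool's concentration of 5.0 μM.**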